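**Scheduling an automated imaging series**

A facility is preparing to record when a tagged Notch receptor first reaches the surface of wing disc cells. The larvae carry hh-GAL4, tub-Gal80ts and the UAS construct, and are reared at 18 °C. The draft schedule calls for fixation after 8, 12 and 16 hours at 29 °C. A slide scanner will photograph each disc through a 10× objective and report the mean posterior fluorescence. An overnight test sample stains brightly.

The series should begin at two hours. Although strong staining takes overnight induction, two hours without Gal80ts repression can already yield detectable protein in single, well-separated cells. By eight hours, the first molecules will probably have passed the surface. The readout must also change, since averaging a few labelled cells with many dark ones makes the disc seem empty.

Use the scanner only to find discs. Search the posterior compartment with a high-magnification confocal objective, collect stacks spanning the epithelium, and set background from the anterior side. Expect puncta around the nucleus, and verify with Calnexin that they are endoplasmic reticulum.

Next, replace continuous induction with a two-hour pulse followed by a return to 18 °C. Fix after 0, 1, 2 and 4 hours and score individual cells. Notch should reach the Golgi at about one hour, the apical membrane at two, and endosomes and the nucleus at four.

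These timings rest on limited qualitative observations, so run a pilot. Lengthen the pulse if no cells appear, and shorten it if they touch.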